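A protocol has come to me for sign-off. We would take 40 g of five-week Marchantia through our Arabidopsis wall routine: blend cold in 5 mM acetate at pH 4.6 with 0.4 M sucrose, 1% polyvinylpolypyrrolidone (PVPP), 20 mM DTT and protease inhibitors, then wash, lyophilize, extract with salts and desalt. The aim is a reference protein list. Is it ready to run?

This recipe earned its reputation on a different tissue. A safeguard can look adequate for years if the material never challenges it, and then fail when something does. The safeguard I'm unsure of is the one against oxidation, which in plant homogenates can fasten phenolics onto proteins.

Our only reductant is DTT, hardly any of which is in its active form at this pH. Arabidopsis gets by, but older Marchantia gives dark brown or blackish extracts, probably because it brings wall-associated phenolics and a large supply of oxidases. Our reference list could have holes that we'd never recognize. Measuring total phenolics wouldn't reassure me, since clean-extracting Brachypodium has about as much. Nor would desalting by gel filtration get rid of the color.

I'll return it with an amendment. Keep the PVPP and 20 mM DTT, and add 10 mM TCEP, which remains a good reductant in acid, just before the tissue is broken. Its hydrochloride will swamp 5 mM acetate, so readjust to pH 4.6. Run one five-week pilot, and look for a light brown extract and sharp SDS-PAGE bands.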